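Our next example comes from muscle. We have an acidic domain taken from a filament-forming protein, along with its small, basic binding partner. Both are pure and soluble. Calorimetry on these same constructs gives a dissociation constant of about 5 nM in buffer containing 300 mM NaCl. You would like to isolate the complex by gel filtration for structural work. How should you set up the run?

Equilibrate the column in your usual buffer, such as 20 mM HEPES with 150 mM NaCl. Opposite charges and a filament origin might make you consider going down to 5 mM NaCl. That helps when salt screens a weak electrostatic contact and the partners separate during the run. But these very constructs bind tightly at 300 mM, so removing salt would only invite sticking to the resin and nonspecific binding. Add the smaller protein in twofold molar excess, inject, and confirm co-elution by SDS-PAGE against each protein alone.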